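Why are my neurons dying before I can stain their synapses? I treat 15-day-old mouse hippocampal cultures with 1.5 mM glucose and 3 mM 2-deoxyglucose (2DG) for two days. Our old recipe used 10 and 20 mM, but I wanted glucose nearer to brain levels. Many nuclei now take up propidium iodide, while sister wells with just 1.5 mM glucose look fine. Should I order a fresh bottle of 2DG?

Restore the old concentrations before replacing the bottle. At one glucose to two 2DG, diluting both sugars tends to increase death, whereas 10/20 mM can leave survival at control levels.

Your sister wells show only that 1.5 mM glucose suffices when nothing competes with it. Glucose transporters half-saturate in the millimolar range, so dilution reduces uptake even at a constant ratio, and a small supply also runs out sooner. The remaining flux may be too low for survival, although that explanation is untested.

To check, run 10/20, 5/10 and 1.5/3 mM for 48 hours in several independent preparations. At each level, include glucose alone and a control with mannitol in place of 2DG. Divide propidium iodide-positive nuclei by Hoechst-positive nuclei, and pick a mixture with no more death than its own control. Follow it for an extra day or two, and confirm that it lowers NADH/NAD+ after about two hours.

There is too little evidence to quote a minimum safe glucose concentration, so let your own plates decide.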